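Trim an unusually long predicted export signal from a fungal protein, and a plant immune receptor may stop responding to it. The cut possibly takes residues needed for stability or recognition, and a real target gets rejected.

Similarly, filling a gap in HIV's sugar coat should block only antibodies aimed at that gap. One such mutation also blocks antibodies to a neighbouring site, inflating the gap's importance. Both edits reach beyond their targets.

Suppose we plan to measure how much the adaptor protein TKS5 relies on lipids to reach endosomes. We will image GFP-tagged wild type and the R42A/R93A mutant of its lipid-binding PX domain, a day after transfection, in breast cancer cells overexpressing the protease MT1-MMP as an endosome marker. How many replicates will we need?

That calculation assumes that the altered domain has lost just one ability. Where abilities share a structure, they often fail together, and the intended one gets all the blame. Here the counterpart of the neighbouring antibody site is association with MT1-MMP, the marker itself. More replicates would only make an overestimate of lipid dependence more precise.

The two substitutions do different things. R42A abolishes detectable lipid binding but largely spares MT1-MMP association and recruitment. R93A largely spares lipid binding but abolishes the other two. Make both single mutants, and test each on lipid strips and by co-immunoprecipitation with MT1-MMP. Then measure endosomal fluorescence at matched expression, and choose enough replicates to resolve the small difference between R42A and wild type.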